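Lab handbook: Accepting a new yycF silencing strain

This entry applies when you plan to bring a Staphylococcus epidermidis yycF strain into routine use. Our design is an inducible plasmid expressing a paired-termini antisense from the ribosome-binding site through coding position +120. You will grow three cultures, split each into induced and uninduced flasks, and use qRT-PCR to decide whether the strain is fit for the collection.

The antisense stops at +120, and primer position relative to that point matters most. Signal there can drop about a hundredfold with little change downstream.

1. Place the primary primers at +60 to +80 and +175 to +195. They register the local drop without exponentially amplifying antisense or plasmid.
2. Add amplicons downstream in yycF and in each later operon gene. The positional pattern is not uniform across labs, so establish it for this strain.
3. Confirm that plasmid alone yields nothing and that inducer leaves empty-vector signal steady, to exclude construct and inducer artefacts.
4. Harvest at 6 and 12 hours, because apparent knockdown can be brief.
5. Record 2^(−ΔΔCt) separately for each amplicon, since averaging hides differences. ΔΔCt is induced minus uninduced target-minus-reference Ct.
6. Reverse-transcribe a 1:1 mixture of the two RNAs and test both yycF positions. A local drop could mean cleavage that spares the downstream piece, or it could mean whole mRNA with antisense stalling translation and the assay. A mixture far below the linear average reveals interference.
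7. Accept the strain if the primary signal falls and the controls pass. With interference, or no fall at either position, decide from protein or activity.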